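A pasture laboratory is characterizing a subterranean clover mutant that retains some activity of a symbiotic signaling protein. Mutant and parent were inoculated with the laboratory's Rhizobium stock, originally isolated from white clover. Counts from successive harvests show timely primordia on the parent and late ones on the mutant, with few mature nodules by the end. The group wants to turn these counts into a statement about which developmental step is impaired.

The inoculum came from another clover species, and a strain effective on one clover can be mediocre on another. To see why that matters, write the mean time to a developmental milestone as

T = B + A + S + I.

B is the parent's time with a highly compatible strain, A is the allele's delay with that strain, S is the stock's effect on the parent, and I is any extra delay when mutant and stock meet.

With the stock, mutant minus parent equals A + I. Normal parental timing suggests that S is small but says nothing about I. Replication merely sharpens the sum. A large I at initiation can therefore mimic a general early defect and keep later defects out of view. With the compatible strain, mutant minus parent equals A, so subtracting the two gaps isolates I. The procedure follows.

1. Rank strains by parental shoot dry weight under low nitrogen. Inoculate both genotypes concurrently with the stock or a top performer at equal density, including a null if available.
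2. Score curling and threads near day 3 with GUS- or lacZ-marked cells, since infection can be faulty despite timely primordia.
3. Record primordia, white nodules and pink nodules near days 4, 10 and 18, adjusted to the parent. For each measure, test whether the two gaps differ. This is the decisive step.
4. At three weeks, determine acetylene reduction as nanomoles of ethylene divided by nodule milligrams and hours. Give the pink fraction alongside it.
5. At four weeks, section pink nodules from the compatible pairing to assess uninfected cells, symbiosome organization and starch. Weigh dried shoots at eight weeks.

Defects common to both pairings are attributable to the allele within these conditions, and changing ones are strain-dependent. The equation is bookkeeping and implies no mechanism. Evidence is sparse and comes from Medicago, so I must be measured in clover and could be zero.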